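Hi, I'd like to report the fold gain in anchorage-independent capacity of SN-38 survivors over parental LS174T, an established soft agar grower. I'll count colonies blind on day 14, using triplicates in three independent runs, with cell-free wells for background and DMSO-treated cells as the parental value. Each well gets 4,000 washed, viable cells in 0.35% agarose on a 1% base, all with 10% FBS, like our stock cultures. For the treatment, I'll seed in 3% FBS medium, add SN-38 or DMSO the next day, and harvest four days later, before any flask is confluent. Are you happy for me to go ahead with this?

The fold gain is a ratio, so it depends as much on the DMSO cells as on the survivors. A vehicle control can stand in for the parental line when the vehicle flask is otherwise ordinary culture. LS174T's record as a soft agar grower, and the stocks here, rest on growth in full serum. These DMSO cells will instead have spent five days in 3% FBS before plating.

Several other explanations for a spurious gain are already covered. Harvesting before confluence excludes density arrest, washing limits drug carryover, and plating equal viable numbers corrects for outright killing. Blind counts, cell-free wells and three independent runs address scoring bias, background and reproducibility. None of these shows whether the denominator still behaves like the parental line.

Reduced serum may slow cycling or lower clonogenic capacity while leaving cells viable by dye exclusion. Returning them to 10% FBS in agarose may restore them, but a lag or an early failure in suspension could still reduce the number of colonies reaching countable size by day 14. Sharing the low-serum medium does not guarantee that the effect cancels, since the DMSO cells keep dividing and consuming it, whereas SN-38 arrests or kills much of the treated population and selects the remainder. If stock cells formed, for illustration, 400 colonies, DMSO cells 100 and survivors 400, the reported fourfold gain would represent no gain over the parental line at all. This is a risk rather than a certainty, but the present design cannot detect it.

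Go ahead with one addition: in each run, plate triplicate wells of subconfluent stock cells kept in 10% FBS, at the same 4,000 viable cells per well. If they match the DMSO cells, report the fold gain as planned. If they differ, use the stock cells as the parental value, and report the survivor-to-DMSO ratio separately as the effect of SN-38 in low serum. Claim a gain over parental only if the survivors exceed the stock cells.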